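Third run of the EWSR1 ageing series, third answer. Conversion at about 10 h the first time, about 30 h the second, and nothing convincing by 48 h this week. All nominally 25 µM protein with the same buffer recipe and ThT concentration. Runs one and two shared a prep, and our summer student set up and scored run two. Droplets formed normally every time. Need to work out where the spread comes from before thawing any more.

My best bet is variable nucleation, driven by how much seed each aliquot carries. Normal droplets don't exclude that, and a cleaner new prep could explain run three. Runs one and two shared a prep, so their gap points to handling or scoring.

Before thawing anything, I'll check how each run was scored. Images can mislead, because fresh droplets already glow with ThT and some stay round and equally bright while fibrils form. If we have bulk ThT curves, I'll rescore all three blind by time to half-maximal rise, checking that acquisition settings matched. If one and two converge, that gap was scoring. Otherwise, I'll go through the student's notes for thaw history, clearing spin, time before mixing, plate type and sealing, since surfaces and evaporation also shift the lag. For run three, I'll compare prep records for A260/A280, truncations, tag cleavage and storage buffer carryover.

If this week's sample survives, I'll check it for fibrils by electron microscopy. If there are none, I can add sonicated fibrils from an earlier run to part of it. A bulk rise above the seed-only signal would point to slow nucleation. An old converted sample will also check this week's ThT.

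Then I'll thaw one aliquot per prep and compare bulk ThT half-times for spun and unspun protein in quadruplicate on one sealed plate for 96 h. That means 20,000 g for 15 minutes before inducing droplets, then rechecking concentration. If spinning closes the gap, it was seeds. If replicates still scatter widely, I'll standardise with 1% added seed.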